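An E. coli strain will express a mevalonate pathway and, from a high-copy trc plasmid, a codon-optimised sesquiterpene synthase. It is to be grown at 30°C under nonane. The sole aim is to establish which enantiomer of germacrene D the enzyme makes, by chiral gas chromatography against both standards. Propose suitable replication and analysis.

**Model answer:** A strengthened supply feeds one final enzyme, an arrangement in which that enzyme can cap output. Under trc, synthase can indeed run short, probably also allowing its substrate to inhibit the pathway upstream. Where yield matters, T7 in a DE3 host, with moderate upstream expression, can roughly triple it.

That shortage misleads only when the answer depends on quantity. Handedness is set by the active site, whatever the number of enzyme molecules, and a third of the titre is still ample for chromatography.

Keep trc. Grow three independent colonies and an empty-vector control, dilute the overlays, and assign the product peak by co-injection with each standard in turn.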